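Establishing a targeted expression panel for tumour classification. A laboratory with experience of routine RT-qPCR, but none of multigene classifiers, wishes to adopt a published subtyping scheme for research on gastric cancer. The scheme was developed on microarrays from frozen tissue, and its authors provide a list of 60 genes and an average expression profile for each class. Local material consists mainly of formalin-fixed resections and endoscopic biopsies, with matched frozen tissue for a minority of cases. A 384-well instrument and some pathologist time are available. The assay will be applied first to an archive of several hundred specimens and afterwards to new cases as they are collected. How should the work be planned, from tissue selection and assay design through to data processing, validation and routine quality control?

Treat this as transferring a classifier between platforms, aiming for a locked assay that calls one specimen at a time. Microarray centroids cannot be applied directly to Cq values.

- Have the pathologist mark tumour and record cellularity. Macrodissect consistently, remembering that some gastric classes partly reflect stroma. Start with three to five 10 micrometre sections, more for biopsies, using FFPE extraction with DNase.
- Design intron-spanning amplicons of 60 to 100 bases with 90 to 110% efficiency. Sixty targets and four references in duplicate fill a third of a plate, so budget for control wells. Choose references from about ten candidates, and check any preamplification for bias.
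- Pilot 20 to 30 specimens spanning block ages and types, setting input and reference Cq limits.
- Use reference Cq minus target Cq, centre on a representative calibration set, and correlate with the centroids. Freeze the centring values, non-detect rules and an indeterminate threshold so calls never depend on the batch.
- Validate on separate cases against the original method run on matched frozen tissue, reporting agreement per class, repeatability and biopsy versus resection concordance. If transfer is poor, retrain the centroids on paired data and validate afresh.
- Include no-template controls and a pooled FFPE control routinely, chart drift and bridge reagent lots.

Randomise the archive across plates. If biopsy yields are limiting, outsourced NanoString is a good alternative.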